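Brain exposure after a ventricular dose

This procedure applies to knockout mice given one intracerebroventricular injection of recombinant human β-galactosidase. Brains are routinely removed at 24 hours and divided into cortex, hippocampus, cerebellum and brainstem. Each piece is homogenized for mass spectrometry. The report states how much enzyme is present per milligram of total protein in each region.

1. Confirm the endpoint. Staining neurons for activity after one dose requires waiting at least 48 hours, because earlier signal is mainly perivascular. This assay measures bulk enzyme, which spreads within a day, so that wait is unnecessary.

2. Collect at 24 hours as usual, keeping the interval constant so that animals are comparable.

3. Process untreated knockout tissue and calibration standards alongside the samples to establish background and quantity.

4. Report the values as regional exposure, because homogenization removes information about cell type.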